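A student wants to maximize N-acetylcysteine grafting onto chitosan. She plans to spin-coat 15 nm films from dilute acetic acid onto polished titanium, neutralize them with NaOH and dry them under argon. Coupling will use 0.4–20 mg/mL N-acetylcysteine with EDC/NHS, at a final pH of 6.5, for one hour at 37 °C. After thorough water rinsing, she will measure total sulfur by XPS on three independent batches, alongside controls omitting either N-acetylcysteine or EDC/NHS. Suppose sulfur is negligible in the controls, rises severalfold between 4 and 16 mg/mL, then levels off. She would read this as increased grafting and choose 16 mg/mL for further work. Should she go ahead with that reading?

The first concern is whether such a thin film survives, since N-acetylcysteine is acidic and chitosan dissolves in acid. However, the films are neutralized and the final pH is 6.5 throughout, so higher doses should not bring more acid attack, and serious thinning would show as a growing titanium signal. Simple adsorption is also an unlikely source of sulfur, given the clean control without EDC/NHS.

That leaves the support. Could it be collecting sulfur itself? This is a real risk for an ultrathin film on gold, where concentrated thiol can bind the metal and may displace the polymer, so that coating loss looks like grafting. Her films sit on titanium, whose native oxide does not bind thiols in that way. Direct binding would also occur without EDC/NHS, and that control is blank. The control without N-acetylcysteine excludes sulfur from the buffer or coupling reagents.

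The sulfur therefore depends on activating the carboxyl group, as amide coupling should. A few grafts may carry an extra molecule through their thiol, but oxidation is slow over an hour at pH 6.5, and any such addition needs a graft to build on. That is little reason to doubt the trend. The plateau could reflect either filled sites or limiting EDC, and in both cases more N-acetylcysteine gains her nothing with this recipe.

I would go ahead as planned, read the rise as increased grafting, and choose 16 mg/mL for further work.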